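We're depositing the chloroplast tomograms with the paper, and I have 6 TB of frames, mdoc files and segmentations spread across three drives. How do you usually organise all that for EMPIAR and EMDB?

I'd make one EMPIAR entry for the raw data and supporting files, linked to an EMDB entry for a representative tomogram from each condition. Any subtomogram averages get their own EMDB entries, with half maps, a mask and an FSC curve. Start with EMDB through OneDep, since EMPIAR asks for the associated accession code.

Before moving anything, make a spreadsheet with one row per tilt series, giving its name, current drive, condition, session, pixel size, dose per tilt and the figures it appears in. Check that every frame named in each mdoc exists, and keep the original frame filenames so those references still work.

Then build one directory tree, ideally on institutional storage with about 8 TB free, which leaves your drives as the backup. EMPIAR describes data as image sets, so use top-level folders for frames, tilt series, tomograms and segmentations, subdivided by session. Keep mdocs and gain references with the frames, and alignment and tilt angle files with the stacks. Convert uncompressed integer MRC frames to losslessly compressed TIFF if you want a smaller upload, updating the mdocs accordingly, but leave EER and compressed TIFF as they are. Save segmentations as MRC volumes matching their tomograms in dimensions and voxel size.

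Include the spreadsheet and a short README covering label values, binning, tilt axis angle, excluded tilts, software versions and any gain reference flip or rotation. The best check is to have a colleague reconstruct one tomogram and overlay its segmentation using only that folder.

Generate checksums and upload with Globus or Aspera. At a sustained 100 Mbit/s, 6 TB takes nearly six days, so start a few weeks before you need the codes and set both deposits to release on publication. If you can't find staging space, Globus lets you send each drive in turn into the same folder structure.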